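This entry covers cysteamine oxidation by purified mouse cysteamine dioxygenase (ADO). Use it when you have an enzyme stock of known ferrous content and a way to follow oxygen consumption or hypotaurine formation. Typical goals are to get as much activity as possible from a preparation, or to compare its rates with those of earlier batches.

Most people begin with plain aqueous buffer, which gives up much of the available activity. Make concentrated glycerol part of the reaction. At 55%, expect roughly sevenfold faster turnover well below KM and a two- to threefold gain at saturation. Glycerol appears to shift cysteamine from thiolate-only binding to productive binding through thiolate and amine.

1. Prepare 55% glycerol by volume, because small amounts achieve little. For 1 mL, combine 688 µL of 80% glycerol, 40 µL of 0.5 M HEPES at pH 8, 50 µL of 1 M NaCl and water, reserving space for enzyme and substrate. Include stock glycerol in the total. Higher percentages are untested.
2. Mix well, equilibrate with air at 25 °C and keep aerating gently, because glycerol slows oxygen transfer.
3. Omit other crowders and carrier protein. The effect is specific, and sucrose, PEG-200, BSA, taurine and glyceraldehyde inhibit. Check reductants and chelators before use.
4. Add enzyme, then fresh cysteamine. Choose sampling times from v = kcat[E][S]/(KM + [S]), counting only the active, ferrous enzyme. Well below KM, the half-life is 0.693/((kcat/KM)[E]). At 1 µM enzyme, allow about 20 minutes per half-life, against two and a half hours without glycerol.
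5. Compare initial rates at 0, 40 and 55% and keep the best, since the gain depends on your substrate concentration. Run enzyme-free controls to account for spontaneous oxidation.
6. Verify by measuring hypotaurine, because oxygen can be consumed without forming product. For mass spectrometry, dilute samples and calibrate at each glycerol level to correct for altered ionization.
7. Match glycerol across any kinetics or spectra you compare, or a solvent effect may pass for a batch difference. Do not assess activation with ferric ADO, whose cysteamine complex does not respond.

Support is limited and the mechanism is inferred. Use steps 5 and 6 before extending this to other species or thiol dioxygenases. Peptide substrates probably gain little.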